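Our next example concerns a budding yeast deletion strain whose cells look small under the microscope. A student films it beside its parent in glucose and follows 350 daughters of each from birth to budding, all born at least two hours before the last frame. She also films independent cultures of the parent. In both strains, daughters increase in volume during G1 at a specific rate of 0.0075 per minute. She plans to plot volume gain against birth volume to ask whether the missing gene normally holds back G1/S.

A quick verdict from volume gain can pin a cell cycle role on a gene that only supports growth. That happens when the mutant grows more slowly than its control. Daughters of equal birth size wait about equally long, so the slower ones add less and seem to have left G1 early.

But look at her growth rates. Both are 0.0075 per minute. Log gain, ln(V_exit/V_birth), equals that rate multiplied by G1 duration, so any difference in gain here is a difference in time. Rescoring in minutes would tell her the same thing, and her plan is sound.

She should bin daughters over the birth volumes the strains share, compare median log gain within the bins, and judge the difference against the scatter among parental cultures. Matching birth size still matters, since small newborns normally spend longer in G1. If the mutant consistently gains less, she can propose that the gene restrains G1/S, bearing in mind that budding is an indirect marker of commitment.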